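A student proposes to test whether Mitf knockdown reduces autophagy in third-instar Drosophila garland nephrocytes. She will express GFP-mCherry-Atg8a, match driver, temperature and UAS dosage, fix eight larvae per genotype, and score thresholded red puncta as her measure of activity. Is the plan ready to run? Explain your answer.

Model answer: The plan judges a flow by what has collected at one moment. Anything that drains slowly builds up, even when little is coming in. Cultured fly cells given an actin inhibitor, for instance, take up dye slowly but also release it slowly, so prolonged labelling hides their defect.

Nephrocytes probably consume this reporter quickly, leaving no large autophagosomes to score. A block could brighten them, push more spots over the threshold, and pass for increased autophagy.

She should therefore change the readout. Ignoring the unreliable mCherry, she should measure mean whole-cell GFP above background, average by larva, and normalise to controls. Lower GFP indicates more autophagy, so her hypothesis predicts a rise. Findings differ between labs, so she must verify that Tor RNAi dims her cells and Atg5 RNAi brightens them.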